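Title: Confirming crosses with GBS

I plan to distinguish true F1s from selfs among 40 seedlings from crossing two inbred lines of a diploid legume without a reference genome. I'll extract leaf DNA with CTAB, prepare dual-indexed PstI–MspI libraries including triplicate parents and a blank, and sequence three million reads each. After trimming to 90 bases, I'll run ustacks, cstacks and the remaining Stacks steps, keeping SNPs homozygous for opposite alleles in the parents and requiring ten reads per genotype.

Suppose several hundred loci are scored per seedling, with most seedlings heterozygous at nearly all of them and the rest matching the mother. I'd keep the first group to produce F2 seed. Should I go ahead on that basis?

At loci where the parents are fixed for opposite alleles, a true hybrid should carry both and a self should carry only the mother's. I want to know whether anything in this workflow could make a self look heterozygous across hundreds of them.

Without a reference genome, Stacks could merge paralogues and create false heterozygotes. However, those loci would generally look heterozygous in the parents too, so the filter for opposite homozygotes, supported by triplicates, should remove them. A few survivors could not divide the seedlings into two such distinct groups.

Restriction site differences and uneven amplification can cause allele dropout, but that makes hybrids look homozygous, and the retained loci were recovered from both parents. With ten independent reads, the chance of seeing only one allele in a heterozygote is roughly one in five hundred. PCR duplicates raise that somewhat, which could explain the occasional homozygous call without changing any assignment.

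Contamination or index misassignment could add paternal reads to a self. To mimic an F1, though, they would have to be plentiful at nearly every marker. Dual indexing reduces that risk, the blank helps reveal it, and the cleanly maternal seedlings argue against widespread mixing. Stray pollen from a different line is also unlikely to supply the intended father's allele at nearly all of several hundred loci.

Finally, PstI's sensitivity to methylation may cause missing loci, but should not invent paternal alleles. Trimming to a uniform 90 bases suits ustacks, and several hundred informative markers are far more than this distinction needs.

None of these risks plausibly accounts for the pattern, so I am very confident that the heterozygous seedlings are true F1s and the maternal matches are most likely selfs. I would go ahead as planned and keep the first group for F2 seed.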